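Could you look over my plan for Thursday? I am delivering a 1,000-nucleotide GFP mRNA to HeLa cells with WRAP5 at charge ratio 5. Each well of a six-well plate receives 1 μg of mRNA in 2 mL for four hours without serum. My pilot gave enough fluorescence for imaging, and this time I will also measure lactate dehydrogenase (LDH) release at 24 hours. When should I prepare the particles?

Mix them on Thursday and use them fresh. Particle age matters for toxicity when the dose damages membranes, as happens around 2 μg per 2 mL well. At that dose, storing assembled particles at 4 °C for about a month can make them gentler while preserving useful expression. Your wells receive only 1 μg, which HeLa cells tolerate even from a fresh preparation, and your signal is already sufficient. Waiting would therefore gain you nothing. Add serum to 10% after the four hours, and read LDH against untreated and fully lysed wells as usual.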